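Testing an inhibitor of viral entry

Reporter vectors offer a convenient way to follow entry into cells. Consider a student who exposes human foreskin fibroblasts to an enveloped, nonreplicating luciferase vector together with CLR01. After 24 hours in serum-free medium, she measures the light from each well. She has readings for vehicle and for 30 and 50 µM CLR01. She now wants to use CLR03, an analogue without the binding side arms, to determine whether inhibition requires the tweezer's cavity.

Establish the control's own tolerated range before choosing the paired doses. Titrate both compounds from 5 to 50 µM under the assay conditions, with several points above 15 µM. Retain concentrations at which MTT signal and nuclear counts reach 90% of vehicle. Expect the CLR01 curve to stay flat and the CLR03 curve to decline somewhere above 16.7 µM. This limit is provisional and needs rechecking with new cells, media, exposure times or batches.

Simply adding CLR03 at 30 and 50 µM risks a misleading denominator, because injured cultures emit less light. The ratio between compounds is approximately r/v, where r is the fraction of signal left by CLR01 and v is the fraction of cells left by CLR03. When the two are equal, real inhibition vanishes from the comparison.

The student should therefore add both compounds at shared, tolerated doses, such as 7.5 and 15 µM, and confirm that CLR03 wells resemble vehicle. Her higher CLR01 doses are compared with vehicle, alongside viability measurements. They can demonstrate inhibition, but cannot establish its dependence on the cavity.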